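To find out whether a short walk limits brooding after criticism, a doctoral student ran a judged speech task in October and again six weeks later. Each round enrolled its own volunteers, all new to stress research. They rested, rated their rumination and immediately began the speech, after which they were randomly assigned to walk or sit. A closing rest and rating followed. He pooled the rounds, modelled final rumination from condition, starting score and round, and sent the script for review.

The point to check is whether anybody gave the speech twice. When the same people return to a social stressor, very few may show a reliable rumination increase over an early baseline, even though they still feel stressed. One then has to examine each visit against both a resting rating and a rating taken just before the task, because an apparent loss of response may partly reflect an earlier decline.

In this project, the later round used different people. Every score comes from a first encounter, so the later volunteers have no previous session that could alter their response. The speech also began as soon as the resting rating was complete, which makes that rating a suitable starting point.

The student can pool the rounds as planned. The term for round handles an ordinary shift between testing periods, and the starting score accounts for initial differences between people. After the routine look at raw ratings and residuals, he should report the adjusted difference between walking and sitting, with its confidence interval.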